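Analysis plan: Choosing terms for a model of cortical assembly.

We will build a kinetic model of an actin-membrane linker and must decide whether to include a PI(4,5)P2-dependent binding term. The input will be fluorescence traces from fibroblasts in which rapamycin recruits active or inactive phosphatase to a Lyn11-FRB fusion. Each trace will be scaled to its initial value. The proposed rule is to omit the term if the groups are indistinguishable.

Model selection will await an anchor check. Lyn11-FRB lowers at least one protein's membrane localization in COS-7 cells, and neither scaled traces nor anchor-bearing controls would reveal whether our linker is affected.

We will compare unscaled 100 × membrane/(membrane + cytosol) with and without anchor before rapamycin, matching expression, total DNA and timing. A reduction will make indistinguishable traces inconclusive. Even without one, they address only short-term retention. We will keep the term pending anchor-free depletion with constitutively active 5-phosphatase IV for 14 hours, judged against inactive enzyme and linker alone.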